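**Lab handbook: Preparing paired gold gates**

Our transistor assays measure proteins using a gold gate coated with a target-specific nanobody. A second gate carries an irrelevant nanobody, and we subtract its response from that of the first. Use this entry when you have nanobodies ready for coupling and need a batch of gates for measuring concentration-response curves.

1. Couple in buffer containing 0.1% BSA, then rinse with that buffer and 1× PBS. This limits sticking, but proteins that rinse away can still shift the control's potential. Buffer blanks miss this, and subtraction carries it into your result.
2. **Store every gate overnight at 4 °C in 10 nM lysozyme in 1× PBS.** This is the key step because it suppresses that shift while preserving binding.
3. Rinse with 1× PBS and give the gates 15 minutes in blank sample buffer at room temperature to mimic sample handling.
4. Rinse and record baselines in 0.001× PBS, where charge screening is weak.
5. Apply samples for 15 minutes at physiological ionic strength to allow binding, then rinse and read as before.
6. Verify each new surface, since few have been tested. Expose treated and untreated spare controls to the analyte range and analyte-free matrix. Treated controls must stay within blank scatter, and sensing gates must still respond. If untreated controls pass, omit step 2.
7. Screen other dilute protein blockers when measuring lysozyme or egg residues, or if positively charged lysozyme interferes with an acidic analyte.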